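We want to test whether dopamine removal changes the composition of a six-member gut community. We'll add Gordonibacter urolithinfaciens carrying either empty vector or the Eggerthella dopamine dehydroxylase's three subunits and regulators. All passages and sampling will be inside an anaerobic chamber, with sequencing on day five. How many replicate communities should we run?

Air oxidising the dopamine would be the usual concern, but your chamber covers that. The replicate number, though, assumes that a handful of recognisable genes will bring a whole function with them. Functions often depend on obscure adjacent genes too, and without those the treatment is effectively a second control.

That is your position: the engineered strain won't dehydroxylate dopamine, and any number of replicates could leave you concluding that removal has no effect when none took place.

In Gordonibacter, the insert has to be defined by the co-induced cluster, because annotation is a poor guide to need. Five accessory genes, dadhD–H, are essential, probably for making and running the enzyme, and they include a helicase-domain gene and a hypothetical one. The host's own dehydroxylase machinery doesn't cover for them.

Clone dadhA–I with dadR and dadS, and verify m-tyramine formation by LC–MS/MS in pure culture. Then run a small community pilot, confirm that dopamine falls relative to the vector control, and calculate your replicates from the variation in that pilot.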